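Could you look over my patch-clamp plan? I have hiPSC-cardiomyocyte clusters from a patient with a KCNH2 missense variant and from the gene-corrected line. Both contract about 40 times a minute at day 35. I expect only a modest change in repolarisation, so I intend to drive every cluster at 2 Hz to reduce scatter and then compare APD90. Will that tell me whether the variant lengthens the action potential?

Make spontaneous APD90 a second endpoint, correcting for two tests. Pacing can hide prolongation, probably because the stimulus arrives before the lines drift apart in late diastole.

First record 1–2 minutes without stimulation or holding current. Average at least ten consecutive stable beats for APD90, cycle length, take-off potential (the voltage just before the upstroke) and upstroke velocity. Then pace at 1 Hz, and slower where possible, since 2 Hz can exclude long-APD clusters.

If only spontaneous APD differs, check whether slower beating explains it. A depolarised take-off with a slower upstroke suggests a diastolic mechanism.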